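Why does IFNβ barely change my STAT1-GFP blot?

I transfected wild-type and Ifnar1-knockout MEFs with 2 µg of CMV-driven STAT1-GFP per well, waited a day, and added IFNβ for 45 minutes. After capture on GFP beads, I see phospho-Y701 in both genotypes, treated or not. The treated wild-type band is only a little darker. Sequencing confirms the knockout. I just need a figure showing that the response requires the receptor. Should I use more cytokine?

More cytokine is unlikely to help. Your leading suspect is the amount of STAT1, since overexpression can produce Y701 phosphorylation independently of the receptor. People often blame type I interferon triggered by plasmid DNA, but that cannot account for your knockout bands. The beads simply recover the already phosphorylated fusion.

For your figure, skip transfection and blot endogenous STAT1 in both genotypes, with and without IFNβ. Don't substitute the endogenous band from your transfected wells, which can also be activated.

If you need GFP, try this:

1. Run a descending plasmid series in both genotypes, untreated and treated, with untransfected and GFP-only controls.
2. Blot the inputs and measure fusion and native STAT1 separately.
3. Calculate induction as (phospho/total, treated) ÷ (phospho/total, untreated).
4. Choose near-native expression that leaves knockouts faint, with induction near one, while wild-type induction is well above one.

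Knockout signal that climbs with plasmid dose supports my diagnosis. Lowering expression is a sensible but unproven fix. Other labs get clean baselines with transient STAT1-GFP, and the difference remains unexplained.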